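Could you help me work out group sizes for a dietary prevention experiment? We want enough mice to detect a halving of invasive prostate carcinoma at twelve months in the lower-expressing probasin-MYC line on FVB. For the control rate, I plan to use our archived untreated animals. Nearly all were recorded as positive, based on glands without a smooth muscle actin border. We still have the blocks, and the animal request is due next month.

First rescore those blocks with keratin 5 or p63, because the control rate drives your whole calculation. Cribriform lesions in this line often lose their actin border while remaining pre-invasive and retaining basal cells. Your recorded rate is probably too high, which would leave the experiment underpowered.

Read the new stain beside adjacent H&E and actin sections, with benign glands as positive controls. Count carcinoma only where glands infiltrate stroma or fat and basal cells are wholly absent at two levels. Tally small stromal buds separately as apparent microinvasion, even when their nuclei look milder than those of intraepithelial lesions. Expect such buds to be common at this age and definite carcinoma much rarer. No established correction factor can replace this rescoring.

Then let p be the corrected carcinoma rate and q = p/2. For 80% power at a two-sided 5% level, each group needs approximately

n = 7.85 × [p(1 − p) + q(1 − q)] / (p − q)².

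If that is impractical, consider a later endpoint, or prespecify apparent microinvasion and report it under that name.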